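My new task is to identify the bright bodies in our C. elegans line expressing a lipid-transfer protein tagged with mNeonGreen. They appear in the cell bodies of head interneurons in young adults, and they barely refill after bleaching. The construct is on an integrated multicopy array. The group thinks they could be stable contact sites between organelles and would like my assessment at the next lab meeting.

I need to image mNeonGreen alone, matching promoter, expression, neurons and age, and remake our fusion with monomeric EYFP (A206K), which stays diffuse by itself. Though monomeric in vitro, mNeonGreen can form largely immobile foci in worm neuronal cell bodies, so poor refilling proves no contact site. Going to single copy may only weaken such foci, and switching termini may keep them. The evidence is sparse, so I will let our controls decide. Unless the bodies survive the swap at near-native levels, are absent with the tag alone and match a marker, I will call them possible tag aggregates.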